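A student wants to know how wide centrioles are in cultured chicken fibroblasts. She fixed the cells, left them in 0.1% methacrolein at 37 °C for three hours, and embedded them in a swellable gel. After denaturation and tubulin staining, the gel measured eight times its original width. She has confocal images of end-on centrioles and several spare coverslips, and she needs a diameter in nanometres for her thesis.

**1. What is the usual calculation, and why does it fail here?**

One normally divides ring diameter by the gel's expansion factor. However, hours in methacrolein restrict dense structures, probably by overfixing them. Centrioles expand roughly fivefold in an eightfold gel, so her answer would be about 40% too small.

**2. How should she treat the spare coverslips?**

She should anchor for only 7–10 minutes in 0.1% methacrolein at 37 °C, remove it promptly, and give two or three 5-minute PBS washes before gelation. The window is narrow. Twenty minutes costs about 15% of the diameter, and very brief treatment also gives smaller rings.

**3. How can she tell whether this suits chicken cells?**

The timing rests on limited evidence, so she should measure about 20 end-on rings. Their mean diameter, divided by an independently established native diameter for the same marker, should equal the gel factor. If it does not, she should compare 3, 7, 10, and 20 minutes, then adjust denaturation until the factors agree.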